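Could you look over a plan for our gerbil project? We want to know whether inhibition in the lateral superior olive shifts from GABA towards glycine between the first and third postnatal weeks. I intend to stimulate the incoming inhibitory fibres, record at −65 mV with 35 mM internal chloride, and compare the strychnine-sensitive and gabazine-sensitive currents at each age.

Your holding potential is only about 30 mV below calculated ECl. In mouse cochlear nucleus, GABA-A currents can reverse that far down, and 10–15 mV below glycine currents in the same neuron. If your cells behave similarly, GABA could look absent while its channels are open.

The evidence differs from lab to lab, and yours is another preparation, so begin with about five cells per age.

Using caesium and 3 mM QX-314 internally, evoke responses from −107 to +13 mV in randomized 10 mV steps. Repeat in 2 µM strychnine, then confirm block by adding 10 µM gabazine. Estimate glycine by subtraction, correct for junction potential and series resistance, and find both zero crossings. Judge any gap against measurement error and time-matched recordings without antagonists.

If the reversals plainly match at each age, one distant voltage will serve. Otherwise, I favour slopes, on reasoning rather than a head-to-head test. Fit both curves around −60 mV in every cell and compare the slope ratios across ages.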